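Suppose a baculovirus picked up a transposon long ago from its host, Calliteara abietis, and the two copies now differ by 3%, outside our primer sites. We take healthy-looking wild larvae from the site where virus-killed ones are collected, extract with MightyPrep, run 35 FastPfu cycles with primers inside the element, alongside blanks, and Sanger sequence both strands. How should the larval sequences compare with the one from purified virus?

Your primers should amplify the host and viral copies about equally well, so the larval reads will reflect whichever template dominates the extract. Since you are collecting where the virus circulates, the main thing to weigh is whether healthy-looking larvae carry enough of it to obscure their own sequence.

Covert infection is quite possible, but the numbers favour the host. Every larval cell carries the element, perhaps in many copies, whereas covert infections generally amount to far less than one viral genome per host cell. Viral template would need to reach roughly 10 to 20% of the total to give clear secondary Sanger peaks, and a majority to take over the read. Thirty-five cycles can reveal traces of virus with virus-specific primers, but with shared primers both templates amplify together and roughly keep their proportions. Virus on the cuticle or in the gut should usually be outnumbered too. An occasional larva incubating a full infection could be an exception, but the 3% difference would expose it as viral bases or mixed peaks at the distinguishing positions.

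The host may also carry several slightly different copies of the transposon. These could give some double peaks, or overlapping traces after an indel, and cloning would resolve them if necessary. They would not be expected to turn the host consensus into the viral sequence. FastPfu errors are far too rare and scattered to affect a directly sequenced product appreciably.

You should therefore get larval sequences that closely resemble one another and differ from the purified virus at about 3% of positions, or roughly 15 bases in 500, confirmed on both strands. With clean blanks, that consistent difference supports a distinct host copy and would not be explained by carry-over of this virus. If an individual larva matches the virus exactly, check it with primers for a viral gene outside the element.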